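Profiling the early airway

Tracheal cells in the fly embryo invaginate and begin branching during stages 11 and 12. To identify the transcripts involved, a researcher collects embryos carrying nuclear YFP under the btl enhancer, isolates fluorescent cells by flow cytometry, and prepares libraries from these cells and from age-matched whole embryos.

A good imaging label can be a poor sorting label, because cytometers cannot recognise anatomy. The btl enhancer reaches beyond trachea and midline into lateral ectoderm, amnioserosa and endoderm. Expect weak trachealess enrichment, perhaps twofold, and a mixture that midline correction cannot resolve. For specificity, choose another enhancer or intersect two labels. Validate either by imaging whole embryos at high gain and confirming by qPCR that sorting enriches tracheal markers well above those of other fluorescent tissues. Evidence rests on one reporter, so check each construct, including btl-GAL4.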